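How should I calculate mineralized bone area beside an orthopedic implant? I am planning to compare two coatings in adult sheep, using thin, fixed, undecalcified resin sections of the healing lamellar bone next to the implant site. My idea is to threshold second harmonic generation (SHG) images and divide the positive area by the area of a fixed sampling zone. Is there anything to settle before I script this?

Settle what the positive pixels represent. In this tissue, SHG comes from both bone and deep osteoid, the unmineralized layer on its surface. That layer takes the signal about 8 µm beyond the mineral, so a coating with more osteoid-covered surface would be credited with extra bone. Raising the threshold is no dependable remedy. Despite having few fibrils, deep osteoid can be the brighter tissue, and you could discard bone first.

I would proceed as follows.

1. Image a few sections from each coating by SHG, keeping the detector below saturation.

2. Map mineral on those same sections by backscattered electron imaging or calcium mapping, before any decalcification. This is the step that matters most. Neighboring sections differ in structure and cannot stand in.

3. Register the images using internal landmarks. X-ray fluorescence is one source, as iron marks marrow and zinc marks mineralized bone. Do not fit the outer tissue edges together. High-energy backscatter misses osteoid, so that fit would hide the offset you are looking for.

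4. Draw profiles across the bone surfaces and see whether SHG persists after the mineral ends.

5. Choose osteoid and bone patches with the same lamellar orientation, outside the roughly 10 µm zone of rising mineral. Calculate (osteoid intensity − background) / (bone intensity − background). Treat osteoid as brighter in your samples only if this exceeds one. A lower value does not excuse an overhang in step 4.

6. If there is an overhang, try labeling bone from each section's registered map first. Your area fraction is then the mineral-positive area inside the sampling zone divided by the zone's total area.

The SHG outline will serve on surfaces with no osteoid or other unmineralized collagen over them. Wherever it overshoots the mineral, leave the extra strip out of the bone area before comparing coatings.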